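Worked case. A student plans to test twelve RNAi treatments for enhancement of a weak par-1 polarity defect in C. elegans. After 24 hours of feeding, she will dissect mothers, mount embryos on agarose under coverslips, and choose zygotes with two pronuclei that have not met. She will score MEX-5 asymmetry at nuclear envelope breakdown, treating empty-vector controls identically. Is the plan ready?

The design uses a sensitized background, and handles it while the scored trait is developing. A background chosen to respond to small genetic insults may respond to physical ones too, perhaps because it has lost redundancy. Uniform handling need not affect all groups uniformly.

The physical insult here is coverslip pressure. Two separate pronuclei can be seen while polarity is still being established, when compression can make a weak mutant variable. Such scatter could hide an enhancer or mimic one. This is known from only one allele, but the precaution is cheap.

She should change her selection rule so that embryos polarize in the uterus. With a 2% pad prepared beforehand, she should mount straight after dissection and stage immediately, before viewing fluorescence. In every treatment, the maternal pronucleus must have begun migrating by the time compression starts. Younger and doubtful embryos are rejected, and never left to mature on the pad.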